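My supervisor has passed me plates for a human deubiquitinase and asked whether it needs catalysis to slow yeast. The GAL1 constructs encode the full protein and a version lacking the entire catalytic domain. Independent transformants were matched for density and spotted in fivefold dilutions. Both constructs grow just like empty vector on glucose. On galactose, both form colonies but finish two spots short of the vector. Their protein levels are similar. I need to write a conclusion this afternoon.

Very little catalytic activity can inhibit yeast when an enzyme is potent. That is why a GAL1 wild type sometimes suffers on glucose, and why a point mutant with a remnant of activity can look equally harmful on galactose. In such a case, I would look to glucose for the real difference.

My mutant, however, has no catalytic domain, so there is no remnant for induction to amplify. Nor does the full protein impair growth on glucose. Both induced strains still form colonies, which leaves room to see a difference between them. I can read galactose in the ordinary way.

I will compare each row with the vector on the same plate, check agreement among transformants, and convert the shift using 5^k. Two steps gives about 25-fold inhibition for each construct, at similar protein abundance.

My conclusion will be that the overexpressed protein can inhibit growth without its deubiquitinase activity in this strain. I will show both plates and note that they do not identify how the remaining region slows the cells.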